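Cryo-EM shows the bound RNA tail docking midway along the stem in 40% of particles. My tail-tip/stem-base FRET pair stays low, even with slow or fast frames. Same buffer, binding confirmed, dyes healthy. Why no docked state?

Most likely the docked state is there, but your pair can't see it. Docking midway can leave the tip far from the base, and with a Förster radius near 5.5 nm, anything beyond about 7 nm reads low. Frame rate wouldn't change that.

Measure the distance between your labeling sites in the docked model, ideally with accessible-volume dye modeling. Check that the tip is actually resolved, since it may dangle beyond the contact. If the predicted FRET is low, move the stem dye near the docking site and, if needed, the tail dye next to the docking segment. Aim for 3.5 to 4.5 nm when docked, keeping both dyes off the interface. Predicted distances are approximate, and a few base pairs also swing the dye around the helix, so compare two or three stem positions, each with and without protein. A mutation that breaks the contact should then remove the high state.

If the model predicts high FRET already, the tip dye or surface tether may be blocking docking, which can happen with binding intact. Move the dye a few nucleotides inward, or measure freely diffusing molecules to test the tether.

Failing that, the 40% may overstate the solution population, because freezing, the air-water interface and particle selection all skew class sizes. Chemical probing of unlabeled RNA, with and without the contact mutation, would give you an independent check.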